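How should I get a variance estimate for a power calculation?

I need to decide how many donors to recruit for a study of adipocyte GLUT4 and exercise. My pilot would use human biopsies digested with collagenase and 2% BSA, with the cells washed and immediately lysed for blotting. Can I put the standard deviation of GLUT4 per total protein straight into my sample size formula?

Run the pilot with BSA removed from both digestion and washes, and take your standard deviation from that. Albumin can outlast three extra washes and is measured as sample protein, depressing normalized GLUT4 even in ordinary-looking lanes. If the residue varies between preparations, it distorts your variance and hence your recruitment target. With certain antibodies, it also adds a false band near 60 kDa, close to GLUT4.

Omission doesn't appear to cost yield, though little evidence exists. Confirm yield and intact cells on the first biopsy, then use that same isolation for the pilot and main study.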